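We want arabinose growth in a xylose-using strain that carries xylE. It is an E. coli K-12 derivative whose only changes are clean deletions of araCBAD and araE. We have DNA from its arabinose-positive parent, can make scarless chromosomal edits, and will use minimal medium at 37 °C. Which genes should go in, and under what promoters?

Adding a transporter beside existing ones raises the possibility of overshooting, where extra drive hinders the response. In fly glands, a hotter pulse for triggering DNA replication actually delays it, probably by interrupting transcription. Similarly, E. coli araE can delay arabinose growth in XylE-carrying Pseudomonas taiwanensis, probably through overexpression, though reports are mixed and anyone using that host should check.

That risk comes from placing a gene in a cell for which its regulation was never tuned. Your genes are going home, and restoring them simply recreates a parent that grows on arabinose.

Put both araCBAD and araE back at their original loci with their own promoters. Verify the edits, streak on minimal arabinose as usual, and use the strain.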